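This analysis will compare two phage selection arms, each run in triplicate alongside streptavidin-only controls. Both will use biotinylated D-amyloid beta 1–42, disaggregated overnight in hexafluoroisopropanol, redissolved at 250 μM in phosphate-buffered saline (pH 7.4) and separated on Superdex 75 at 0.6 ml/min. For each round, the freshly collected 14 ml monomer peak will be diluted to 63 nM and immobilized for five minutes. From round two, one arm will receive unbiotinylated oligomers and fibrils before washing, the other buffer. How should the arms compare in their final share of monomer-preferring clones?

The arm given unbiotinylated oligomers and fibrils should finish with the larger share of monomer-preferring clones. Phages that bind aggregates as well as or better than monomer will tend to be captured by the competitors and washed away, and this advantage for monomer-specific clones will compound from round two. The buffer arm rewards binding to the immobilized peptide whether or not a clone also recognizes aggregates.

This reading requires the immobilized target to be mostly monomer, so carryover or renewed aggregation is worth a moment's thought. On Superdex 75, large aggregates elute near the void volume, roughly 8 ml on a standard column, well ahead of the 14 ml peak. That peak is collected fresh for each round, diluted to 63 nM, where nucleation is very slow, and immobilized in only five minutes. Tethering to streptavidin then further limits assembly. Any trace of aggregate would be shared by both arms, and phages binding it would be depleted by the competitors, so it would not reverse the comparison.

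We will therefore compare the proportion of monomer-preferring clones across the three replicates of each arm, after excluding sequences also enriched in the streptavidin-only controls. The competition arm may return fewer phages overall, since it removes cross-reactive binders. A consistently higher monomer-preferring share in that arm will be read as successful counterselection, with the size of the gain depending on how common cross-reactive clones were initially.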